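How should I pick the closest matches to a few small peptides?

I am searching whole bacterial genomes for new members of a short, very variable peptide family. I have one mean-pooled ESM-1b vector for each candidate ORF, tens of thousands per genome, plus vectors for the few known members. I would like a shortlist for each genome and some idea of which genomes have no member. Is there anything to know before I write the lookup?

Sort by Manhattan distance on the raw vectors: compute Σ|qᵢ − xᵢ| for each known peptide q and ORF x, and take the smallest. Euclidean works too, provided you skip unit normalization, which makes it rank like cosine. Cosine is the common default, but across a genome it can miss a real member for all your queries, so its empty shortlists tell you little. People's results are mixed, so test this first. Your known peptides should find each other in the top five against a full genome, discounting self-hits.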